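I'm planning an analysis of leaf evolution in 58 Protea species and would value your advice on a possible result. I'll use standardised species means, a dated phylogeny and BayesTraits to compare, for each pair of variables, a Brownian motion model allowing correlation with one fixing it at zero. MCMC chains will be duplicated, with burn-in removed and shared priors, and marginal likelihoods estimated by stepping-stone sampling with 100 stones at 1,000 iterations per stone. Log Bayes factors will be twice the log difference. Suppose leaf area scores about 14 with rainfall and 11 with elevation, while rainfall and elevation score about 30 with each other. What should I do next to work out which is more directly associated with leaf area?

On your scale, values above 10 are very strong support, so all three associations are well supported. Could the stepping-stone estimates be too noisy for that? You have 100,000 iterations per estimate for models with only a few parameters, which should usually keep the error to roughly a unit or less, and your duplicate chains will show the scatter. Erasing a score of 11 would take far more, so those settings are adequate.

The gap between 14 and 11 doesn't identify the more direct predictor, however precisely it is estimated. Each score tests one pair while ignoring the third variable. Because rainfall and elevation covary, either could be associated with leaf area simply by tracking the other. You need to know what each adds once the other is included.

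Fit a phylogenetic multiple regression of leaf area on rainfall and elevation in BayesTraits, using the same tree and Brownian model. Examine the standardised partial slopes and their credible intervals, then compare the full model with each single-predictor model using consistent priors.

If dropping rainfall costs substantial support while dropping elevation does not, rainfall is the more direct correlate, and the reverse pattern favours elevation. If both removals hurt, each contributes independently. If neither does, these 58 species cannot separate them. Your next step is that joint regression, with the answer resting on which predictor keeps its association when the other is held constant.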